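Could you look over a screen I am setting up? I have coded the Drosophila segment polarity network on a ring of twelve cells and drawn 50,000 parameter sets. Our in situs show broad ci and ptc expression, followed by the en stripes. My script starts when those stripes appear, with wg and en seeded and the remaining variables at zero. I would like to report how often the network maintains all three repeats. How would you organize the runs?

Your in situs show ci and ptc ahead of en, yet your script starts without them. That leaves no CN to repress en, so WG can turn it on in the wrong cells for good. You could end up with several times fewer successes for that reason alone.

Add a calculation inside your parameter loop, so that every draw gets its own background. Take one cell, clamp EN and HH at zero, and solve for the levels of ci, CI, CN, ptc and PTC at which all five stop changing. This subnetwork can oscillate, so use a root finder and compare several initial guesses.

Copy the answer into your nine cells outside the en stripes, including the wg cells. In the three en cells, leave those species at zero and set en and EN to 1. Set wg and WG to 1 in each anterior neighbor. Everything else, including hh, stays at zero.

Run your original script on the same draws too, and publish both fractions, since the gap will depend on your equations and ranges.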